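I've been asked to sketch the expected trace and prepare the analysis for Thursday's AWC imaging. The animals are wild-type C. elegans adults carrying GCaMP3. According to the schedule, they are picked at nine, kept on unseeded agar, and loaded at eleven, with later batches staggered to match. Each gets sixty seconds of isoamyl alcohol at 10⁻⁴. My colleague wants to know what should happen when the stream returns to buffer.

Two hours on unseeded agar means these worms will reach the chip already deprived of food. Had they been coming directly off a lawn, I would draw a flat average, since fed wild-type adults can lack any clear response to the end of a one-minute pulse. That concern doesn't apply to this schedule, so I'll draw the familiar AWC trace, with calcium rising after removal and then decaying toward baseline. I won't promise an exact height.

The analysis can be the ordinary one. I'll take F₀ from a fixed baseline window, calculate (F − F₀)/F₀ for at least ten animals, and show each peak alongside the mean. Buffer-only switches on the same schedule will tell me how much comes from noise and spontaneous transients.

Labs differ on how much feeding matters, and there is no established minimum wait, so I'll check my sketch against the first recordings and their controls. The staggering already matches time off food across batches. Thursday can go ahead as written.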